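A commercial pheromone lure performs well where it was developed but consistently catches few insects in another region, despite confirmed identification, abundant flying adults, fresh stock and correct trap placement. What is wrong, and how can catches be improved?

The local population probably uses a different pheromone blend, either as a regional race or as a cryptic species. The fix is a lure matched to it.

1. Compare the commercial lure, caged local virgin females and blanks in about five blocks. If only the females catch well, the lure is the problem.
2. Try any lures developed for that region, though even these can be mismatched. Then vary the component ratios, minor components and dose, testing a third to three times the standard loading. Dose matters particularly if the climate differs.
3. If none works, analyse local females' pheromone by GC-EAD and GC-MS, and field test the resulting blend with and without the classic component, which may be unnecessary locally. New Brunswick spruce beetles, for example, come well to MCOL, seudenol and spruce terpenes without the usual frontalin.

If females also fail, check trap design and nearby mating disruption. Meanwhile, monitor with light traps or direct sampling, as low catches will understate the population.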